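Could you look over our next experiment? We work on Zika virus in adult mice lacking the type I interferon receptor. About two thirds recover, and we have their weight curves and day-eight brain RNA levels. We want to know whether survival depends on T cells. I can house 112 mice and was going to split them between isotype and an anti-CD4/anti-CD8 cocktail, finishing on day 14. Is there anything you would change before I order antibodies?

Yes, give each antibody its own group as well. A subset left without its partner may cause damage, and mice lacking both can fare significantly better than those lacking either. Your cocktail could therefore look harmless even if each subset matters greatly.

1. Randomize 25 mice each to isotype, anti-CD4, anti-CD8 and the cocktail, and run them together. Use the remaining three per group to verify depletion in the brain and confirm that untargeted cell counts hold up.

2. Decide whether that is sensitive enough. You will have about 80% power if a single depletion cuts survival to one in five. To detect two in five, plan on 70–80 per group, with every treatment represented in each batch.

3. Extend the experiment to about day 21, continuing antibodies and daily weighing. Then measure tissue RNA, reporting it as survivors' data. The cocktail may delay recovery and clearance even when day-eight loads look alike.

4. Use log-rank tests against isotype with a threshold of 0.0167. Test the cocktail against each single antibody too, correcting for those comparisons.

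5. Calculate the interaction from the fractions alive: S(cocktail) − S(anti-CD4) − S(anti-CD8) + S(isotype). For its approximate standard error, add S(1−S)/n over the groups and take the square root.

6. Proceed if any treatment raises or lowers survival. If only weights or late RNA shift, investigate disease resolution. Drop the question only if the intervals for all three treatments exclude meaningful effects.

7. If one antibody is more lethal than two, replicate that with brain histology and viral loads. Worse lesions without extra virus suggest immunopathology. Measure early IgG and serum interferon gamma before settling on a mechanism, since anti-CD4 can reduce both.

Evidence for the reversal is limited to one interferon-deficient model, and findings elsewhere are mixed. Even with your similar mice, establish the pattern by comparing survival, weight regain and late RNA in all four groups.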